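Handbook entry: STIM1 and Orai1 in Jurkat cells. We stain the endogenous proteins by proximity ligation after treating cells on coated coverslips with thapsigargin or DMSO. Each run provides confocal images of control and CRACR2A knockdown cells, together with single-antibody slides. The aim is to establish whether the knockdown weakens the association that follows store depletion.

1. **Measure count, area and intensity in controls first.** Depletion clusters these proteins, and spots may enlarge without increasing in number. A flat count therefore cannot establish unchanged association.
2. **Fix the readout before examining knockdowns.** Pick whichever most reproducibly separates thapsigargin from DMSO in control cells. Check this locally, because labs disagree on whether counts rise and the cause is untested.
3. **Amplify samples together for equal times and avoid saturated images.** Amplification affects spot size, and saturation distorts intensity.
4. **Outline cells without using the spot channel, subtract background and set one threshold per run.** Area depends on the threshold, so base it on single-antibody slides and confirm that resting spots survive.
5. **Run Fiji's Analyze Particles with a minimum size to exclude noise.** Watershed, circularity filters and tight upper limits would split or discard large spots.
6. **Export count, total area and integrated intensity per cell.** Total area divided by count gives mean spot area, which is undefined without spots.
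7. **Compare each line's depletion response across independent runs.** Vary the threshold slightly and check against intensity and calcium entry, since area is only a relative index of proximity.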